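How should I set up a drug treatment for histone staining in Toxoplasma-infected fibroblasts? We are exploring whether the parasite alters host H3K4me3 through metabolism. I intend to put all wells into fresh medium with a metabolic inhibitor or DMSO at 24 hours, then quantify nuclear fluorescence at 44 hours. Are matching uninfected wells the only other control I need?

Add infected and uninfected wells whose medium you never change. With Chlamydia in HeLa cells, feeding midway partly suppresses later histone hypermethylation. Whether Toxoplasma behaves similarly is uncertain, but if it does, your fair DMSO comparison would conceal a reduced infection effect.

Preferably, stir the inhibitor or DMSO into about 100 µL drawn from each well and put it back. Also give some wells fresh medium only. If their infection-associated signal falls below that of the unchanged wells, feeding matters in your system. If the two agree across repeats, replacement is reasonable.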